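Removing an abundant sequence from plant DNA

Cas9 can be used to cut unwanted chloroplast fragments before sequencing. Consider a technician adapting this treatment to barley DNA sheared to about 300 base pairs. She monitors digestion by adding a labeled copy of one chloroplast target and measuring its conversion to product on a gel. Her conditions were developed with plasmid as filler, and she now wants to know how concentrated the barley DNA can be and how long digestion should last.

It seems reasonable to reuse the plasmid conditions, since equal masses of DNA offer similar numbers of PAMs and short seed matches. Yet sheared genomic DNA can be a much stronger inhibitor. At around 0.6 mg/mL, wild-type SpCas9 may cut almost as promptly as it does in plasmid but stop with some four-fifths of the target intact. A PAM-relaxed variant may show no cutting. For depletion, a good rate constant can therefore accompany a failed treatment.

The technician first measures active enzyme from the final fraction cut in an equimolar mixture with target. It may be only half the nominal amount.

Next comes the essential step, a separate titration of each background. Suitable doses of barley DNA and plasmid are 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. She premixes each with 10 nM labeled target, adds 100 nM ribonucleoprotein, and samples from the first seconds to about two hours. Any unlabeled chloroplast targets also consume enzyme and belong in her accounting. A flat curve calls for less background before more time.

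She then fits the fraction of all labeled target cleaved:

Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)).

One exponential suffices when the slow phase is ill defined. The amplitudes remain free and are reported, because dividing by the endpoint would make every digestion appear complete. She chooses a load whose plateau meets her depletion goal, then uses the rates to set the time. Enzymes are compared where all give product, and blank reactions are reported as detection limits.

Finally, she repeats the test with another guide and performs a gel shift with inactive Cas9. Diminished target occupancy supports sequestration.

Sequence diversity and the many ends made by shearing are possible causes, but neither is proven. The sizes quoted apply to sheared salmon sperm DNA, so barley's must come from her own titration.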